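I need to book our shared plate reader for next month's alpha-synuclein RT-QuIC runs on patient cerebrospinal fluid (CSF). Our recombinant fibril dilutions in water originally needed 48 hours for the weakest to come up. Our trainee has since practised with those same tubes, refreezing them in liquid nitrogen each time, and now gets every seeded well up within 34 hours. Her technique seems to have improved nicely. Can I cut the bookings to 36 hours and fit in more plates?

Keep at least 48 hours, and reserve longer for a pilot. The improvement may lie in the tubes. Once fibrils are diluted in water, even one freeze and thaw can bring them up earlier, and further cycles add to this. The weakest dilution, which sets your finishing time, gains most. Stopping at 36 hours could turn slow positives into negatives.

For the pilot, thaw an unused aliquot of concentrate and run a fresh water series beside the practice set, with replicates and unseeded wells. The freezing effect has limited evidence behind it, and this will show whether it applies to your preparation.

On that plate, also put your lowest required dose into seed-negative CSF from several donors. Freezing gives seeds in CSF no obvious head start, and CSF itself helps in some laboratories while strongly inhibiting in others.

Base the booking on the slowest donor's wells plus a margin, remembering that patient seeds may behave differently and traces of blood can add several hours. Any quantities you later derive across donors will be approximate.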